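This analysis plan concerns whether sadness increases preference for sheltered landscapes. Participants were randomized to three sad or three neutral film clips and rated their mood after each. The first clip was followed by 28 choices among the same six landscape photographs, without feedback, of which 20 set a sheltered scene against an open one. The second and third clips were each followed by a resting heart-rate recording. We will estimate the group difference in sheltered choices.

Pooling can understate a mood effect when critical choices are spread over several re-induced blocks, because the influence on choices may fade even while ratings keep responding. Here, every choice was made in one short block after the first clip, so there are no later choices to dilute the estimate.

We will therefore analyze all 20 critical trials together, using a mixed-effects logistic regression with mood group as the predictor and random effects for participant and photograph pair. We will report the odds ratio and its 95% confidence interval.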